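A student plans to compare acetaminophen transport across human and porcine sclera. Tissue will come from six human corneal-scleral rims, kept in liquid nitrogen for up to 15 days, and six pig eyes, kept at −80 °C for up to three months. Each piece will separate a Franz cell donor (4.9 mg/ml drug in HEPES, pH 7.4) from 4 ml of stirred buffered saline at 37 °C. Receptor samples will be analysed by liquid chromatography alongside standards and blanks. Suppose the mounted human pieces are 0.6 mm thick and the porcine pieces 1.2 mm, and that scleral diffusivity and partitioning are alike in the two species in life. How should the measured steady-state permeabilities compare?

Steady-state permeability is diffusivity times partition coefficient divided by thickness, so what matters is whether the similarity in life survives storage and mounting.

Freezing could open spaces between collagen bundles, and your two tissues have different storage histories. However, sclera is mostly a hydrated extracellular matrix, and acetaminophen is tiny compared with its existing water channels. There is no tight cellular barrier for ice to destroy. To erase the thickness effect, storage would have to double porcine permeability relative to human, whereas either freezing method is likely to cause only a modest shift.

The other concern is that corneal-scleral rims can be narrow. An aperture that overlapped the limbus or a cut edge would measure the wrong tissue or a leak. That is a matter of choosing an opening fully covered by sclera and using its actual area in the calculation, and nothing you describe suggests a poor fit.

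You should expect the human pieces to be about twice as permeable as the porcine ones, because they are half as thick. Calculate permeability from the linear slope of cumulative transport, divided by exposed area and the concentration difference. Multiplying by thickness should then bring the two species close together.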